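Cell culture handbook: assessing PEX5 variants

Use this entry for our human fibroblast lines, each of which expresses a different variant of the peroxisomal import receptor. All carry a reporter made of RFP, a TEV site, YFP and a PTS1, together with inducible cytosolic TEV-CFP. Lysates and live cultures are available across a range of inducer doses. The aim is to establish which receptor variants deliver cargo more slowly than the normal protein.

The customary western for uncut reporter assumes that import ends cleavage. Peroxisomes admit folded complexes, however, so TEV probably follows its substrate inside, making good and poor receptors look alike. This mechanism is inferred. Suspect it when heavily cleaved samples still have strongly red peroxisomes.

1. Image live cells confocally at fixed, nonsaturating settings. RFP stays inside even if cut after import, so its position records which happened first.
2. Match CFP levels, keeping RFP measurable in both compartments, because protease abundance sets the competing rate.
3. Segment peroxisomes on YFP, since it always keeps the tag.
4. Divide mean peroxisomal by mean cytosolic RFP, after background subtraction, to obtain the concentration ratio B.
5. Estimate each line's v as mean peroxisome volume times number per unit cell volume, because genotype can alter abundance.
6. Calculate the approximate imported fraction, f = Bv/(Bv + 1 − v), since tiny bright organelles may hold little protein. Lower f indicates slower delivery.
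7. Include protease-free cells to reveal incomplete import, and an untagged reporter to confirm diffuse signal.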